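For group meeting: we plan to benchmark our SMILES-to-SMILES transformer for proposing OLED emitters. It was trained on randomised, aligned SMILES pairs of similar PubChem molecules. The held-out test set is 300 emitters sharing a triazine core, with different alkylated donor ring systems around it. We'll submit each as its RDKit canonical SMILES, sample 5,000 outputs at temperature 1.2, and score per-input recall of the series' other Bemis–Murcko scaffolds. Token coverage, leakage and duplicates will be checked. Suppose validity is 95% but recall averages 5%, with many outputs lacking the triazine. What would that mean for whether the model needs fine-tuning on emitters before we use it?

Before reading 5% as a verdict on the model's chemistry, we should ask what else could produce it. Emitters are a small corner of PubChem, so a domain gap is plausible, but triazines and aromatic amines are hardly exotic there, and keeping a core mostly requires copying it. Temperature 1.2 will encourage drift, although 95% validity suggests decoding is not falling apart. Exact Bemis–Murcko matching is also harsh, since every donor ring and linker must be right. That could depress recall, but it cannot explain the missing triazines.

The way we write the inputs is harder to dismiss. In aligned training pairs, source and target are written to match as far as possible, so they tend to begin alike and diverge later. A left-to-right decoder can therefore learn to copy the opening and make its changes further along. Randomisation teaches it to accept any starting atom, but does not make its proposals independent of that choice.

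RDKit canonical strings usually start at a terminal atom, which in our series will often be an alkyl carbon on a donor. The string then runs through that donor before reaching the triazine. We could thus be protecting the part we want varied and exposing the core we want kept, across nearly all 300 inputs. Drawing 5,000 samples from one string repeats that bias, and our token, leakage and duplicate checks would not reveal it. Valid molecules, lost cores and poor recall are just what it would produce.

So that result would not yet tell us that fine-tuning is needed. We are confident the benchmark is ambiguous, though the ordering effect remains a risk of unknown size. Which ordering would give the model a fair test? If the opening tends to survive, it should hold the part we want kept. The triazine has only six atoms, so random starts would mostly land in the surrounding groups and leave it exposed again.

We will therefore shuffle each emitter's atom numbering and choose a string that opens with the triazine and completes it soonest, since merely starting on a core atom lets the traversal wander into a donor. We will also supply the opening core tokens as the decoder's prefix, checking that this freezes no donor. At the same budget and temperature, we will compare recall and triazine retention with the canonical run, and consider fine-tuning only if they stay poor with the core first.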